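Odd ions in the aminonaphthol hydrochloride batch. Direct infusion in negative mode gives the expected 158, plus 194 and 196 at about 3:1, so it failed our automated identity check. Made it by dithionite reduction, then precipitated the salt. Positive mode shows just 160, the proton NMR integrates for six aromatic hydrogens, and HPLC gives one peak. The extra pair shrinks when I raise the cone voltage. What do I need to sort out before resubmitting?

Your batch looks fine. The 194/196 pair is the chloride adduct of aminonaphthol: 159 plus 35 or 37, in chlorine's natural 3:1 ratio. That's expected when you infuse a hydrochloride in negative mode, and it shrinks at higher cone voltage because the loose adduct falls apart.

A ring-chlorinated impurity would instead give 192/194 in negative mode and 194/196 in positive. Your lone 160, six aromatic hydrogens and single HPLC peak all agree, so there's no reason to repurify.

What needs sorting out is the identity check. Make sure the sample is registered as the hydrochloride, and ask the analyst to allow the chloride adduct or judge identity in positive mode. If the rules are fixed, use the higher cone voltage or submit by LC-MS, where most of the chloride leaves at the solvent front. Attach both cone voltage spectra with a line assigning the pair, and make up a fresh solution, since aminonaphthols oxidize readily on standing.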